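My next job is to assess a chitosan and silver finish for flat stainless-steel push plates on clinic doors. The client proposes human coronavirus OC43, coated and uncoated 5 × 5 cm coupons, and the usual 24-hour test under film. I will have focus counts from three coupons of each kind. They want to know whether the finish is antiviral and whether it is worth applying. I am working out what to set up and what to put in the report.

The most important step is to incubate the virus on inert plastic for the same 24 hours as the coupons. Coated against uncoated tells me only how much the finish improves on steel. On stainless-steel filter, recoverable OC43 falls by about 4.5 log in a wet day, compared with under 1 log on plastic. Flat plates might also remove a lot, in which case a zero score would not show an inactive finish.

I will set up three coated coupons, three bare ones and three sterile Petri dishes. Each gets 400 µL at 10⁸ focus-forming units/mL and a 4 × 4 cm film, then 24 hours at 25 °C and over 90% humidity. I will recover virus from extra bare coupons immediately, and express everything as mean log₁₀ titre per cm².

Immediate minus plastic will be natural decay. Plastic minus bare will be the plate's own effect. Bare minus coated will be the standard reduction. Plastic minus coated will describe the finished plate, and I will flag it as outside the standard. I cannot assign that figure to the finish, because a coated plate can beat plastic while doing worse than steel.

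I will look at the plastic result before ordering more assays. If bare is close to it and well above the detection limit, the standard reduction is sufficient.

If bare is far lower, I will show both references and consider a drying test. That means 75 µL of the same stock on 2.5 × 2.5 cm squares, left for 3 hours at room temperature in the safety cabinet, then recovered with four 500 µL washes of medium. I would include plastic again to see whether bare steel matches it during drying. A win there would support a claim for drying only.

I will recommend the finish only for exposures in which it leaves less virus than the bare plate.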